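In HEK293T cells expressing the human proton channel Hv1, a bath containing the metal chelator EGTA (1 mM, with 2 mM MgCl2) shifts activation by roughly −40 mV and masks activation by albumin. Without chelator, 500 µM albumin produces a similar shift itself. Routinely adding chelator to enlarge currents can therefore make an activator look inactive.

One possible explanation is that both agents favor the channel's activated state, leaving no room for a further shift. Alternatively, both may remove inhibitory trace metals. However, albumin binds the channel and still activates the H140A mutant, which binds zinc poorly. Losing a response in chelator cannot distinguish these explanations.

Test albumin in a chelator-free bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, which reveals its large shift. Fill whole-cell patch pipettes with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. Hold at −60 mV and apply 1.5 s steps up to +60 mV every 10 s. Calculate conductance as G = I/(V − Vrev), where Vrev is the reversal potential, and fit a Boltzmann curve to obtain the half-activation voltage.

A protein that only removes metals could also score in this bath. A workable follow-up is testing H140A, where an undiminished response argues against zinc removal. Swapping the channel's external S3–S4 loop with that of an insensitive relative shows whether that loop is needed. Fluorescence energy transfer (FRET) between the channel and membrane-tethered protein can show association, though association alone does not prove that binding causes activation.

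Chelators are sometimes appropriate. EGTA inside the pipette permits albumin responses in sperm and neutrophils. In human sperm, 1 mM of the chelator EDTA in the bath shifts activation only about −10 mV, and albumin still works, though less strongly. In HEK293T cells, EDTA shifts activation as far as EGTA does, so don't assume it is a safe substitute.

Masking isn't established for other activators, channel species or cell types. Before starting a series, compare a few cells in plain bath, with protein, with 1 mM chelator and with both, matching pH and free magnesium. For human Hv1, use 500 µM fatty-acid-free human albumin as a positive control.

If your protein works in neither bath while albumin works in plain bath, count your protein as inactive under these conditions. If albumin also fails there, check your protein stocks and solutions. If your protein still works in chelator, you can keep the chelator and measure against a chelator-only baseline. If it works only in plain bath, screen without chelator and test each hit for metal removal and binding.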